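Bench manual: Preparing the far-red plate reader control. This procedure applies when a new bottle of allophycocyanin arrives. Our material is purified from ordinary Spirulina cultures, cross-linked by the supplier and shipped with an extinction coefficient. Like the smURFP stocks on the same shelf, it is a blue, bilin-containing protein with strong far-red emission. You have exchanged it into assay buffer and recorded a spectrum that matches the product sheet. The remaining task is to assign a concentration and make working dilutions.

Marking this stock as mostly unloaded, by analogy with its shelf neighbor, would give a wrong protein concentration. That problem arises when a biliverdin-binding protein is strongly induced in E. coli with heme oxygenase, where synthesis probably outstrips the pigment supply. Such preparations call for an intact-mass check and a comparison with weaker induction. This protein was assembled in its native organism, with its own pigment pathway and no forced expression, so the routine calculation applies.

1. Blank with assay buffer and read the peak near 650 nm, because the supplier's coefficient refers to that band. Dilute if necessary to stay in the linear range.
2. Divide absorbance by the coefficient and path length, then multiply by any dilution factor. Apply no occupancy correction, since the coefficient already describes the native pigmented protein.
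3. Record which assembly the coefficient refers to, so that nobody confuses complexes with subunits.
4. Make the working dilutions and keep them cold and dark, because degradation and bleaching would look like instrument drift.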